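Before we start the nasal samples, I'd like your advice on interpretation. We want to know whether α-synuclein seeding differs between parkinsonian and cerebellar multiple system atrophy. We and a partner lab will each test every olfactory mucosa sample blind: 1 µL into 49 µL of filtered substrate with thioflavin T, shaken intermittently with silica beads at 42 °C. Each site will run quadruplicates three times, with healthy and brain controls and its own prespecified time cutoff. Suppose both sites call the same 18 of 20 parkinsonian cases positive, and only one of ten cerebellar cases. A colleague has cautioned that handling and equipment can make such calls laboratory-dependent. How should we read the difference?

Your colleague's concern has a sound basis. Shaking, bead loading, temperature and substrate batch all affect nucleation, so a weak sample can cross the threshold in time at one site and miss it at another. To explain your result, though, those effects would have to sort samples by clinical subtype, without the operators knowing it, and do so for the same patients in two laboratories. If calls depended much on the site, you would see discordant patients, especially with separate cutoffs. Agreement on the same 18 parkinsonian cases, with only one cerebellar positive at each site, leaves little room for that, provided the controls behave.

The two laboratories do share the original specimens, so agreement cannot exclude a difference in collection. Swabs that miss the olfactory epithelium or carry inhibitory blood could be negative at both sites. However, this would have to spoil most cerebellar samples while sparing nearly all parkinsonian ones. That is unlikely if both groups are sampled and stored in the same way, and would become a serious concern only if they came through different clinics or procedures.

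I would read the result as a real subtype difference in detectable olfactory mucosa seeding, reproduced across your two laboratories. Report 90% versus 10% positive, a difference of 80 percentage points, counting 30 patients and giving the between-site agreement separately. The negative cerebellar samples could contain less seed, or a conformation that amplifies poorly with this substrate, so they do not establish that aggregates are absent or that the strains differ. You can conclude that, under these assay conditions, seeding is detected far more often in parkinsonian than in cerebellar multiple system atrophy.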